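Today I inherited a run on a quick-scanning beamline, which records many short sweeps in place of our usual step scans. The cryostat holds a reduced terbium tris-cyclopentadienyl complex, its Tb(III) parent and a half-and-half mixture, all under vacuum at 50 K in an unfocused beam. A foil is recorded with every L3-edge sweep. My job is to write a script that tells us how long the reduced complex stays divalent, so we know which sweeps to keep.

A script that simply tracked the peak could label every sweep oxidized. This Tb(II) complex holds its extra electron in 5d, so its white line lies within about 1 eV of the parent's, however fast we scan.

I should track the parent's faint rising-edge shoulder, which disappears on reduction. My script will align sweeps to the foil, average them in consecutive blocks, normalize them and take the second derivative with respect to energy. Every block gets the same grid and smoothing, just enough to make the parent's shoulder reproducible. The target is its extra minimum 2–3 eV below the white-line maximum, distinct from the main trough.

Short sweeps are noisy, and noise could hide that minimum. I will therefore enlarge the blocks until the mixture reliably shows its weakened dip. Sample blocks that lack it at comparable noise count as predominantly divalent, and ingrowth marks oxidation. This remains qualitative without a mixture series. Finally, I will expose the sample to air and check that its peak moves up to the trivalent position.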